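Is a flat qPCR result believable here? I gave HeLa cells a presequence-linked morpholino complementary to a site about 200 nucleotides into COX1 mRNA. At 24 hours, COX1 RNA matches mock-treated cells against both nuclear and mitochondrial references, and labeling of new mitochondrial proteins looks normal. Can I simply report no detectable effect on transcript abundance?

Your qPCR signal reflects the balance of RNA production and decay, and morpholinos do not cut RNA. COX1 mRNA can nevertheless plunge in cultured cells when a morpholino blocks translation at its 5′ end. Yours targets an internal site and leaves synthesis running, so unchanged RNA is expected. Report your usual 2^(−ΔΔCt) with its confidence interval. If you later use a blocker, check labeling and RNA afresh for each target, because the proposed link to translation is uncertain and labs get mixed RNA responses to ribosome inhibitors.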